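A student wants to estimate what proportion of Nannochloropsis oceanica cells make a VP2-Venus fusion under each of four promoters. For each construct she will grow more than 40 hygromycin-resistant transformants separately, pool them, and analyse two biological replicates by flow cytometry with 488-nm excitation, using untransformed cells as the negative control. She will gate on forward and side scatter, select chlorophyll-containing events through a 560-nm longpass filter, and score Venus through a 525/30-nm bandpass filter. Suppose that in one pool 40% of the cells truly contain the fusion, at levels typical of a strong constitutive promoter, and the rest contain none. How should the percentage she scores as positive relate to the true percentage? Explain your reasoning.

The scored percentage depends on whether the gates retain both kinds of cell equally and whether Venus rises above background. Expressing and non-expressing cells should have similar scatter, and both contain chlorophyll, so gating should preserve their proportions.

Chlorophyll autofluorescence could inflate the count if it reached the Venus detector. However, chlorophyll emits mainly around 680 nm and beyond, far from the 510–540 nm window. The weaker green background from other cell components is also present in untransformed cells, which set the threshold. If that threshold admits 1% of negative cells, it adds only 0.6 percentage points.

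Conversely, dim expressers could be missed. A quarter would have to fall below the threshold to lower the score to 30%. That would be plausible with weak expression, but Venus is bright, is adequately excited at 488 nm and emits maximally near 528 nm, within the filter. At the stated fusion levels, most expressing cells should be distinguishable.

She should therefore score close to the true 40%, with at most a small shortfall from the dimmest cells.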